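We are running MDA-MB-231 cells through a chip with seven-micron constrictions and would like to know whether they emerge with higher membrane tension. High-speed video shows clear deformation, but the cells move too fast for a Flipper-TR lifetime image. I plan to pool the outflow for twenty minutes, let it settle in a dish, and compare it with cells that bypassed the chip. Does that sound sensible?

Pooling gives the cells time to relax. Stain them alive before the chip (1 µM, 40 minutes, 37 °C), then collect brief fractions directly into paraformaldehyde, 4% final, for 15 minutes at room temperature. A raised lifetime can survive if fixation comes before recovery. Rinse twice and compare with bypass cells fixed the same way.

Evidence for this is still slim, so also fix stained cells in full-strength PBS and while swollen in half-strength PBS. Trust a negative chip result only if the swollen cells read higher.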